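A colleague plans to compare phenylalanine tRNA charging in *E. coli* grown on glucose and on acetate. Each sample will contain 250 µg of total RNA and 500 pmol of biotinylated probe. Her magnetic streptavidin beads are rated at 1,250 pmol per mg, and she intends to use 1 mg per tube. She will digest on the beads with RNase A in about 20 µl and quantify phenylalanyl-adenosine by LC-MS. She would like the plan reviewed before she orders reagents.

Cut the starting bead mass to 0.5 mg. That amount is rated for 625 pmol, which already covers the probe. The second half milligram looks like insurance, but in a digest this small it costs about 60% of the signal. Nobody knows why. The beads might impede cleavage or hold on to the product, and a standard added after their removal would correct for neither.

The loss is established for this tRNA with one bead product at these two masses, and 0.5 mg is not a proven optimum. She should therefore split one RNA preparation between 0.5 and 1 mg of her own beads, in replicate, and process the tubes as follows.

1. Hybridize the 250 µg of RNA and 500 pmol of probe for one hour at 50°C in 500 µl of 2× SSC, pH 4.8.
2. Cool, capture on the beads, wash, and resuspend in 10 µl of that buffer.
3. Add 11 µl of RNase A (1.51 U/µl in 200 mM sodium acetate) and leave for ten minutes at room temperature.
4. Quench for ten minutes with 2.2 µl of 50% trichloroacetic acid, then spin for ten minutes at 21,000 × g.
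5. Record the supernatant volume, which varies with carried-over wash, and add internal standard to a fixed aliquot.
6. After LC-MS, add the 2′ and 3′ isomer areas, divide by the standard's area, and multiply by supernatant volume over aliquot volume.

A tube without RNase and one with an unrelated probe should both yield no product.

If the peaks are small, she can move to 500 µg of RNA and expect roughly three quarters more signal. Further gains are not established. The plan can go ahead with whichever bead mass gives more normalized signal, and with that mass and one RNA input used for both carbon sources.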